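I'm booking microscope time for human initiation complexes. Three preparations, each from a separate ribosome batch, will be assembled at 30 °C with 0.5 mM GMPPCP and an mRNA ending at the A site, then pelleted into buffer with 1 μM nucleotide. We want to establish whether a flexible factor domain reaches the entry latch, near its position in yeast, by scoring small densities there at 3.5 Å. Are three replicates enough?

One odd batch is unlikely to fool you, since your ribosomes come from three.

All three, however, share a recipe that leaves a site unfilled and supplies an abundant small substitute for what normally binds there. If the substitute lodges and survives the cleanup, it can do so every time, and repetition will only increase your confidence in the wrong label.

Here the mRNA cannot reach the latch, and GMPPCP could take up the contacts meant for RNA. You might score three positives with no domain present. How often this happens is unknown, but pelleting and a nominal 500-fold dilution don't exclude it.

Book one session first, and test any compact latch density as retained GMPPCP before scoring it as protein. Measure it against a nucleotide elsewhere in the map. If it is isolated and of similar size, fit GMPPCP, seeking a stacked base and phosphates beside basic residues or magnesium, and compare other additives using separate half-maps for refinement and checking. If that fit stands, record a probable reconstitution artifact. Then give the second session to a sample without GMPPCP, provided that it assembles, where such density should be missing at matched resolution.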